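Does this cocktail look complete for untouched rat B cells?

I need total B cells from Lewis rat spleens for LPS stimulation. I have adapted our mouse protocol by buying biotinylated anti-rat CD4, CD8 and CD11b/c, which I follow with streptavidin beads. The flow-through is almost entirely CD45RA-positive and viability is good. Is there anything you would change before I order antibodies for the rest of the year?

Your flow-through contains whatever the antibodies fail to coat, and in rats anti-CD4 coats most marginal zone B cells. Unlike their mouse counterparts, they carry surface CD4, nearly half as brightly as T cells. Staining predicts that your beads could take half or more of them while follicular cells pass, so purity still looks excellent.

Replace anti-CD4 with anti-CD3 or anti-TCRαβ. Then divide absolute output by input counts separately for marginal zone cells (CD45RA-positive, HIS57-bright) and follicular cells. Much lower marginal zone recovery reveals selective loss.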